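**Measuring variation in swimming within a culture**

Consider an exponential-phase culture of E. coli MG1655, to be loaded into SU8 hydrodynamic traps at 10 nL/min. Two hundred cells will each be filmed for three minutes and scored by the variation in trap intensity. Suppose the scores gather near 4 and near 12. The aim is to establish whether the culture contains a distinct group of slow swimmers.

Two peaks do not establish two cell types. Some trapped cells remain slow, but others switch between motion levels and score low when filming mostly covers a quiet period. Replicates reproduce this miscount.

To distinguish them, compute M(t), the intensity's standard deviation in a sliding 5-second window divided by the empty-trap standard deviation, omitting entry and exit. Inspect every low-peak cell's trace. A cell that reaches the upper level is not persistently slow.

State the recording length, and report the fraction of time spent slow apart from the fraction of cells remaining slow.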